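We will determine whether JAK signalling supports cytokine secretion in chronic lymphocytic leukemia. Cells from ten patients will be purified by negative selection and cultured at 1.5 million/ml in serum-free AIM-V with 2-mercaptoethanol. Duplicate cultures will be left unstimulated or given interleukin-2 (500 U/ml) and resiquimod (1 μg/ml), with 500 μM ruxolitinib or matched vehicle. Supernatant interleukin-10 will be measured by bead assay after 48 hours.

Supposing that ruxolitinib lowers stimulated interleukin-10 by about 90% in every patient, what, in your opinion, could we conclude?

Your ruxolitinib concentration is what I would look at first. The drug inhibits JAK1 and JAK2 at a few nanomolar and blocks signalling in cells at roughly 0.1–1 μM, so 500 μM is at least several hundredfold more than you need. At that level it will inhibit many other kinases and probably kill much of the culture within 48 hours. Losing most cells early would explain a 90% fall in every patient, and nothing you measure would reveal it.

The other components offer little protection. Serum-free medium probably leaves more drug unbound, negative selection removes supporting cells, and mercaptoethanol, interleukin-2 and resiquimod aid survival or activation but are unlikely to offset this dose. Vehicle could also matter, since a 10 mM stock would mean 5% DMSO, although your matched control accounts for the solvent's own effect.

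You could conclude only that 500 μM ruxolitinib reduces interleukin-10 accumulation, most likely through toxicity and off-target inhibition. Check whether 500 nM was intended, then titrate from about 10 nM to 3 μM with DMSO at or below 0.1%. Measure phospho-STAT3 or phospho-STAT5 early, and viable counts with annexin V at 48 hours. If interleukin-10 falls alongside STAT phosphorylation while viability holds, that would support a role for JAK signalling.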